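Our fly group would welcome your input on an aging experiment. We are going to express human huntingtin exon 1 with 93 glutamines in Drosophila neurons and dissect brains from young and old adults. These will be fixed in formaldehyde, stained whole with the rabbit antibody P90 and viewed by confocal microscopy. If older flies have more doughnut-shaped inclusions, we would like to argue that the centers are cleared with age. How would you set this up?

Co-stain one sample of old brains with P90 and a second huntingtin clone before you interpret any doughnuts. The mouse antibody PHP9, which binds the proline repeats, is the first one to try.

In formaldehyde-fixed HEK293T cells overexpressing exon 1 with 39 or 72 glutamines, PHP9 fills inclusions that P90 only outlines. That behavior is not established for fly brain or for 93 glutamines. If it carries over, you would be reporting clearance from centers that still contain huntingtin.

Start with the concentrations used for those cultured cells, 0.5 μg/ml P90 and 3–4 μg/ml PHP9, in your normal whole-brain protocol. Use separately colored anti-rabbit and anti-mouse secondary antibodies, include brains lacking the transgene and image through inclusion centers in both channels.

If PHP9 fills the doughnuts, describe antibody-dependent staining and abandon the empty-center argument. If it is faint or gives doughnuts too, the core remains undetermined, and another clone or epitope retrieval comes next. If both antibodies fill the same inclusions, image that material with either. Schedule this sample ahead of the full age series.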